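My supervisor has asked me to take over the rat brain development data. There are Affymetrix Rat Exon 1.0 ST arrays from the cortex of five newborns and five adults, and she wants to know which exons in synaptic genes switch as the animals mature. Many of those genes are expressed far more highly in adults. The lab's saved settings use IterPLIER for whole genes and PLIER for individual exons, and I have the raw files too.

Suppose a synaptic gene rises with no change in splicing. IterPLIER will probably report a bigger rise than PLIER gives its exons, and I would read the gap as skipping in adults. Declining genes would give false inclusion. I will therefore replace both settings with RMA, then calculate each exon's log2 change minus its gene's log2 change. Plotted against gene change, that index should show no trend. This behavior is known from human data, so I need that plot for rat. Individual switches will still require RT-PCR.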